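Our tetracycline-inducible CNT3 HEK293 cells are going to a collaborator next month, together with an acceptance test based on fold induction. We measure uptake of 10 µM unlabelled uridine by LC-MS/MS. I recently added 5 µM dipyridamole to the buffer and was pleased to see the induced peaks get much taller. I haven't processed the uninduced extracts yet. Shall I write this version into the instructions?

Process those controls first. Dipyridamole can raise uninduced uridine proportionally more than induced uridine, so taller peaks may come with a smaller fold induction. It may trap the cells' own uridine, which LC-MS/MS also detects, although that is unproven.

Run both groups with dipyridamole, with 50 nM nitrobenzylthioinosine (NBMPR) and with neither, including substrate-free blanks for each to look for trapping. Write down whichever gives the best unsubtracted induced/uninduced ratio, which will probably be NBMPR. Tell your collaborator to choose afresh for other substrates, since gemcitabine can benefit from dipyridamole.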